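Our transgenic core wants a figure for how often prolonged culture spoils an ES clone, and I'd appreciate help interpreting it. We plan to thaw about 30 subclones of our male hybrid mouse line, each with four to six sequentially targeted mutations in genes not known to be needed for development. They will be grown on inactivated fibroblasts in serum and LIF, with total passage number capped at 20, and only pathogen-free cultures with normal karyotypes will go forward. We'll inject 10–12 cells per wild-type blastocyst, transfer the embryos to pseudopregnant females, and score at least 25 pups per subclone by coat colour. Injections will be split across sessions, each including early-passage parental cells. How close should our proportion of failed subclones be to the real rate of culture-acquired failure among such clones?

The figure depends on whether a failed subclone has really been spoiled by culture. The parental controls will expose a bad injection session, and 25 pups is ample: even a clone giving only 20% chimaeras would yield none less than 1% of the time.

Could the targeted mutations themselves cause failures? They would have to exclude the cells from the embryo or its coat, or kill the chimaeras. These genes have no known developmental requirement, and wild-type host cells support mutant cells so well that even many embryonic-lethal genotypes give coat chimaeras. An occasional exception would nudge your figure upwards, but probably by much less than sampling error.

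That leaves the number of subclones as the main limit on precision. For example, six failures among 30 independently derived subclones would give 20%, with a 95% interval of roughly 10–37%. Your proportion should therefore be a fair estimate of culture-acquired failure among karyotypically normal clones grown this way, good to roughly 15 percentage points either side.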